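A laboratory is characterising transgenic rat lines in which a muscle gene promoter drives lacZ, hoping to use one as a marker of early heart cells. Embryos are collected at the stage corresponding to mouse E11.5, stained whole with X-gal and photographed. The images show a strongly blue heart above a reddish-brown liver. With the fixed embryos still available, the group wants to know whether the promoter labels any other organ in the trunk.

Start with what a photograph records. Reporter cells deposit blue product, but the camera sees that blue mixed with the colour of all the tissue along the light path. Blood colours the liver, and any blue near its upper edge may be assigned to the heart. Active and inactive livers could therefore give equally convincing pictures. This explanation is likely but untested, and applying it to rats is an inference from mouse anatomy that sections can check.

It follows that appearance cannot clear a line, so section every heart-positive one. Cutting both organs at 5 µm removes the overlap and most background colour.

The product must also survive processing, and xylene can dissolve it. Embed through graded ethanol, then 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol, allowing 20 minutes each, and confirm that the heart stays blue.

Counterstain could obscure faint signal, so image without it before using haematoxylin and eosin. Finally, stray precipitate should not recur within cells. Require blue inside liver cells, which may be erythroblasts, on at least two sections, repeated in independent embryos and absent from nontransgenic ones.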